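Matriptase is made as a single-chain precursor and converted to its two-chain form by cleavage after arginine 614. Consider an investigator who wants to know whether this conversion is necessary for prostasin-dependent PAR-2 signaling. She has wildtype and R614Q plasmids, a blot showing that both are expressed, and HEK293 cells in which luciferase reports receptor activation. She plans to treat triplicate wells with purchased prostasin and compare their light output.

She should instead cotransfect full-length, catalytically active prostasin, keeping its membrane anchor intact. Use 100 ng each of prostasin, matriptase, HAI-1 and PAR-2 plasmids per well of a 24-well plate, alongside the reporters. Under these conditions R614Q signals about as strongly as wildtype, whereas inactive S238A prostasin should give background. Soluble prostasin stimulates wildtype but leaves R614Q silent, falsely suggesting that cleavage is essential even though the positive control works. The precursor may need its partner in the same membrane, although that explanation remains unproven.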